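What is a negative at one dose worth? I've been reading that CX-5461, which blocks ribosomal RNA production, normally raises the stress protein p53. In glutamine-deprived cancer cells the usual dose fails, nobody knows why, but a higher one can work.

Likewise, a dilute vector that switches on fluorescence in mouse hippocampal neurons can leave infected Purkinje cells dark until much more is supplied. The mechanisms may be unrelated, but both borrowed doses make capable cells look incapable.

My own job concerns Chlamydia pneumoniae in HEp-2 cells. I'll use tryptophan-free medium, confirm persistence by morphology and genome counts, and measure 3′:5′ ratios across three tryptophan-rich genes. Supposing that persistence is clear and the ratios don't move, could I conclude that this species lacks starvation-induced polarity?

I too would be testing one strength, proven on something else, and would miss anything with a higher threshold. My medium is the borrowed dose, and polarity may be the dark Purkinje cell. I could announce a species difference that doesn't exist.

In C. trachomatis L2, withdrawal can cause persistence and roughly 100-fold trpRBA induction without the ytgCR polarity of harsher treatments, probably because host tryptophan lingers. Here that's only a suspicion, but persistence can't validate my negative. I could report only "none detected under medium-only limitation". To say more, I'll titrate indolmycin around 120 µM in tryptophan-free medium, try interferon-gamma, include a gene without tryptophan codons for specificity, and establish a positive polarity control in this species.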